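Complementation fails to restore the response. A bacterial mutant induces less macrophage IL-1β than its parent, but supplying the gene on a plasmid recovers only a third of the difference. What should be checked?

Check plasmid retention and expression first. Plasmids are often lost without selection, so plate bacteria recovered from the macrophages with and without antibiotic. Compare expression with the parent by RT-qPCR or blot, since too much can impair rescue as well as too little. A single chromosomal copy under the native promoter usually addresses both.

Run parent and mutant with empty vector, matching growth phase and plated inoculum, because plasmid burden alone can lower IL-1β. Uptake can still differ, especially after opsonization, so count intracellular CFU for all three strains. IL-1β doesn't always follow uptake, so compare at matched intracellular loads before blaming it.

If those are fine, measure downstream transcripts for polarity, which calls for an in-frame deletion or supplying the operon. Then sequence for secondary mutations. The decisive fallback is repairing the original locus: full rescue ties the phenotype to that locus, while continued failure points elsewhere.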